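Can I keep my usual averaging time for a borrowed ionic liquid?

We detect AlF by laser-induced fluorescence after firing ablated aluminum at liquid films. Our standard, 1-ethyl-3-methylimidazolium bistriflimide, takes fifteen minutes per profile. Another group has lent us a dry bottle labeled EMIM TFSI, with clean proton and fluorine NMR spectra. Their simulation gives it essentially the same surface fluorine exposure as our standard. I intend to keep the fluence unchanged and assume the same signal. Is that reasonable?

Yes. Matching exposure is a poor guide when the anions differ, because their AlF yields can then be more than tenfold apart, as with triflate and bistriflimide. You would need a measured response for the new anion in that case.

But TFSI is another name for bistriflimide, and EMIM is your usual cation. You have borrowed the same compound, so your existing measurement applies directly. Take the signal ratio as one, keep your fifteen minutes, and alternate with your standard at identical fluence as you normally would.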